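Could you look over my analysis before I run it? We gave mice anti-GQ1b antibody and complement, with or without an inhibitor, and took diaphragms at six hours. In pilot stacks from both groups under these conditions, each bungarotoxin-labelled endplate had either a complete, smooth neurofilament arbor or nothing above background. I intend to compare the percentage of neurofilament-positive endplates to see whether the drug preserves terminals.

Your count is suitable. Counting positive endplates misleads when injured neurofilament lingers as stained fragments, as it can a few hours after anti-GM1, because damaged terminals then pass as preserved. Your pilot shows complete arbors or empty endplates in both groups, so presence of the stain does reflect preservation.

Go ahead and select at least 100 endplates per mouse from the bungarotoxin channel, blind to group. Apply one background threshold, calculate 100 × positive / total for each animal, and compare treatments with mice as the replicates.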